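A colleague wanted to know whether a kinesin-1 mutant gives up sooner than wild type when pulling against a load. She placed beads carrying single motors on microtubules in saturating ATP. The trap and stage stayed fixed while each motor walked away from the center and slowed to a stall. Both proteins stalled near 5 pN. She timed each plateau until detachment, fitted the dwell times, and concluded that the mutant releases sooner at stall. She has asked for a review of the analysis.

Go ahead with the comparison of stall dwell times, using one definition of stall onset for both proteins. If the survival curves are reasonably exponential, estimate each release rate as the number of detachments divided by the total time spent at stall. Include time from plateaus cut short by the end of a recording, without counting those as detachments. Bootstrap by bead to put a confidence interval on the ratio of rates.

Plateau lifetimes need more scrutiny when an instrument jumps the trap and loads a bond almost instantly. That loading history may alter release and can even produce a directional asymmetry, which is why such results should be checked with slow ramps. Here, neither the trap nor the stage moved. Each motor built up its own load by walking, so there was no imposed jump, and that approach to stall is exactly the behavior she wants to describe.

No additional loading protocol is needed. If the interval excludes one, she can report that the mutant detaches faster at stall.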